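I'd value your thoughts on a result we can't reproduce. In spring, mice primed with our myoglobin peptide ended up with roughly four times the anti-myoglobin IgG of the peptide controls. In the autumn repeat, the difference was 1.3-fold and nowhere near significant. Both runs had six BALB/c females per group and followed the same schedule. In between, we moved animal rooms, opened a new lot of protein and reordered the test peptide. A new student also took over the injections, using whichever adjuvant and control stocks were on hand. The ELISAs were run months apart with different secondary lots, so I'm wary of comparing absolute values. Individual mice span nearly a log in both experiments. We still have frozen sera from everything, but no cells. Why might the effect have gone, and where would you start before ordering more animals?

My first suspect is the adjuvant or control stock, since a weaker adjuvant could reduce priming, while a myoglobin-related or contaminated control could raise the baseline. Even an unrelated peptide can sometimes lower the response, so spring's control may have inflated the benefit. Chance is a close second, because with six mice and that spread, a true twofold effect could give both results.

Start by titrating both experiments' sera together, balanced across plates, with one coating lot, one secondary and a pooled standard. Meanwhile, ask the student exactly which tubes were used.

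If the autumn controls rose, check both control stocks, since either could be responsible. If the test group fell, check the adjuvant and verify the new peptide by mass spectrometry. If both shifted, suspect the protein lot, injections or room. If the discrepancy disappears, it was the ELISA.

If you repeat, use fixed reagents and about 20 mice per group. Include a group primed with adjuvant alone, to tell whether your peptide raises titers or the control lowers them.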